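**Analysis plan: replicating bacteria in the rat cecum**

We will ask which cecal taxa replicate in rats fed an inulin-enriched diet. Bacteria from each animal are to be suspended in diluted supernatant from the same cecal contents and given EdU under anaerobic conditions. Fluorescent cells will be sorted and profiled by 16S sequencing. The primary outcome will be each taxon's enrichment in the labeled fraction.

The proposed medium contains no broth. Healthy C57BL/6 mouse fecal bacteria show essentially no labeling in supernatant alone, whereas adding an equal volume of reduced BHI nearly matches pure broth. Because rat cecal contents may differ, we will first compare 1:1 with other ratios and pure broth, using 20 µM EdU for three hours and no-EdU controls. Enrichment will be calculated against the whole incubated community, and unlabeled taxa will not be classed as nonreplicating. We will retain the 1:1 mixture if its labeling approaches that in broth.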